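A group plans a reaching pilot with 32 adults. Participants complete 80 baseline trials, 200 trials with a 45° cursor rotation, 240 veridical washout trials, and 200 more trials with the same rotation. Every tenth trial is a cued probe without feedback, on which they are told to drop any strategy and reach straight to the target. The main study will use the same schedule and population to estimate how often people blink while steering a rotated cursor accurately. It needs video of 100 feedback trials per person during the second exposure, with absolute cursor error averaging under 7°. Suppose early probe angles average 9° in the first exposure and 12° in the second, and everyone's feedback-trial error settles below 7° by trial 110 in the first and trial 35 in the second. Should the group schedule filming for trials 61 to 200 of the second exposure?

Trials 61 to 200 contain 140 trials, of which 14 are probes without feedback. That leaves 126 feedback trials against a requirement of 100, so the window is long enough provided people are steering accurately during it. In the second exposure, even the slowest participant settles below 7° by trial 35, which is 26 trials before filming begins. The later settling at trial 110 belongs to the first exposure, and main-study participants will have had the same practice and washout that preceded the faster relearning.

The probe angles account for little of that accuracy early on. A rise from 9° to 12° is small beside a 45° rotation, so much of the faster relearning may come from recalling an aiming strategy. The extra 3° could also reflect incomplete washout or imperfect compliance with the probe instruction. These ambiguities would matter to a claim that implicit adaptation improves with repetition. The blink study, however, requires only accurate steering, and feedback-trial error measures that directly, whatever mixture of processes produces it.

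Could the probes disturb the trials around them? Someone who has just dropped a strategy might be slow to resume it on the next reach. But the pilot errors settled with those interruptions already present, and even discarding every trial that follows a probe would leave 112. Late fatigue is similarly covered, since the pilot runs to the same final trial and errors that have settled below 7° have stayed there. Blinking may drift with time on task, but the estimate is intended for this schedule, and the window samples most of its accurate stretch.

Success in all 32 people does not guarantee success in every new recruit. Still, the last 100 feedback trials begin at trial 89, so someone could take about two and a half times as long as the slowest pilot participant and supply enough video. With the population and schedule unchanged, shortfalls should be uncommon. The group should schedule filming for trials 61 to 200 as proposed.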